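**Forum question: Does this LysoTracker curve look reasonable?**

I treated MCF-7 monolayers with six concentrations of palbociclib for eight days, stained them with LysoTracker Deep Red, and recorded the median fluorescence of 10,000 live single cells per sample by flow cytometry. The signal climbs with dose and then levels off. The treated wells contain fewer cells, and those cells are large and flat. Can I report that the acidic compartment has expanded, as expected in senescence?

**Best answer:** Yes, that is a reasonable reading, provided the usual controls support it.

Expecting a rise goes wrong when the readout is total Deep Red fluorescence from intact spheroids after a few days of treatment. There the dye collects in the living outer layers, so the sum mostly reports how much viable tissue is present. Arrested spheroids are smaller than controls, and their total falls along with ATP even if the cells brighten a little.

You measured a median across individual live cells. Having fewer cells in a well does not pull that number down, so you can interpret it as staining per cell.

Subtract the signal from unstained cells at each dose, because senescent cells tend to be more autofluorescent. Divide by the corrected vehicle value and plot the fold change across independent cultures. Show forward scatter too, since larger cells can hold more lysosomes. Before calling the cells senescent, confirm it with senescence-associated β-galactosidase staining and low EdU incorporation that persists after drug washout.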